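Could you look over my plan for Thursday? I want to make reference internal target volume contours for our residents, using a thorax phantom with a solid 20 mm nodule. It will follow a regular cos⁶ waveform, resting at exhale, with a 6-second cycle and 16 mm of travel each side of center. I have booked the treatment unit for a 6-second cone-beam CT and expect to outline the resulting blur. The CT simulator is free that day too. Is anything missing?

You need a longer acquisition, because that blur may cover little more than the nodule. At this amplitude, fast imaging of exhale-weighted motion can lose around two-thirds of the envelope, far more than a faint inhale tip.

Get a 4DCT on the simulator and draw your reference on its maximum intensity projection. Then run a cone-beam scan of about 60 seconds, align on the phantom body, and confirm that the envelopes agree. Give the residents the 4DCT contour with the slow image, and do not cut it down to fit a 6-second scan.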